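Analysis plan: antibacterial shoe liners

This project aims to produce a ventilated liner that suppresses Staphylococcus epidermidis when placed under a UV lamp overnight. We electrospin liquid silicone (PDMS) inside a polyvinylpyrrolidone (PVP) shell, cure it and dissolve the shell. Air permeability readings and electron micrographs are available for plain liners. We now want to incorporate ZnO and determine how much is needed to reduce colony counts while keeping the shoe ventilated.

ZnO will be attached after the fibers are cured and washed. Spinning it in the shell can produce normal-looking fibers that end up as an almost airtight film, even with only about 1 wt% remaining.

Particle-free mats will be collected on mesh at 100 °C, cured there for 24 hours and rinsed three times in ethanol. Each will be immersed in 0.25 mg/mL ZnO in isopropanol, supplying 4%, 9% or 14% of its mass, with volume equal to ZnO mass divided by concentration. Two hours at 365 nm and 5 mW/cm² will precede rinsing and drying.

The first endpoints will be airflow at 100 Pa and fiber fusion in fully washed liners, compared with several plain mats spun alongside. Only liners that remain open will proceed to colony counts, because sealed films can also kill bacteria.

We will select the lowest loading that adequately reduces counts relative to UV-exposed plain liners. Evidence for this route covers one material system, so performance in footwear will need its own testing.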